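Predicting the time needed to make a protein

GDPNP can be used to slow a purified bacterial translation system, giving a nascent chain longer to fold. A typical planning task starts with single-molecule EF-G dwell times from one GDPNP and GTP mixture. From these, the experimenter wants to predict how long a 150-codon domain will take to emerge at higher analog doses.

Reusing one stall lifetime can underestimate the delay severalfold. Bound EF-G seems to escape by swapping GDPNP for GTP, so competing analog makes stalls longer as well as more frequent. Since this mechanism is inferred, check at least three ratios spanning your doses at constant total nucleotide, plus pure GTP. Fit productive dwells to two exponentials, allowing for bleaching, with a separate slow fraction f and lifetime τslow at each ratio. A constant τslow justifies reuse. Otherwise, use each ratio's own values to estimate EF-G's added delay as 150f(τslow − τfast).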